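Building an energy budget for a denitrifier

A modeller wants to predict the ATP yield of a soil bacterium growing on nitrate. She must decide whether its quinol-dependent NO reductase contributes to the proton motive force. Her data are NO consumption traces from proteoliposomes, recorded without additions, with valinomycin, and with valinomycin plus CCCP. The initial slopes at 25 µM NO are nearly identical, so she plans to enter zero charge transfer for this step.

Every uncoupled sample contained valinomycin, which can inhibit such a reductase and cancel the stimulation from uncoupling. The zero is therefore premature. Since this inhibition is known from just one enzyme, measure each ionophore's effect on the detergent-solubilised protein against a solvent control. Then repeat the liposome assay using only a protonophore that leaves that activity unchanged. Calculate uncoupled rate divided by coupled rate at one NO concentration near 5–10 µM, since high NO can selectively depress uncoupled turnover. A ratio near 2 would argue against zero, although it supplies no charge stoichiometry.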